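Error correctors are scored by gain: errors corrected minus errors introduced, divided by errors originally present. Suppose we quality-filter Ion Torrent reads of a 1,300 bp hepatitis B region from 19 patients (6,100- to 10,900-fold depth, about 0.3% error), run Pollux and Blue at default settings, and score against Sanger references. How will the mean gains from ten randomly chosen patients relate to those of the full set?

Ten patients drawn at random should give about the same mean gain as all nineteen, for each program. The sample mean is an unbiased estimate of the full mean, and here the sample contains more than half of the set.

What might disturb this is sequencing depth. Pollux and Blue recognise errors from k-mer counts, so if gain depended steeply on coverage, a draw that happened to favour shallow samples could score differently. For that to matter, some samples would need to be so thinly covered that true k-mers were hard to distinguish from erroneous ones, or the depths would need to differ enough to change the programs' behaviour substantially.

Neither condition is likely here. At 0.3% error, roughly nine in ten k-mers of 25 to 31 bases are error-free, so even at 6,100-fold depth a true k-mer is typically seen thousands of times. Errors at an average position number about 18 at that depth and about 33 at 10,900-fold, divided among several possible mistakes. True and false counts rise together, keeping their wide separation across a depth range of less than twofold. Recurrent homopolymer errors are harder to correct, but their proportion does not depend on depth either. Random selection also favours neither deep nor shallow samples, so any remaining depth effect just contributes to the ordinary scatter among patients.

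We can size that scatter. When ten are drawn from nineteen without replacement, the standard error of the mean is the between-patient standard deviation multiplied by the square root of (1 − 10/19)/10, or about 0.22. If gains had a standard deviation of 0.10, for illustration, the subset mean would lie within roughly 0.04 of the full mean in about 95% of draws.

The straightforward expectation holds. The ten-patient means should closely track those of the full set, with no systematic shift, and any clear difference between Pollux and Blue should be preserved.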